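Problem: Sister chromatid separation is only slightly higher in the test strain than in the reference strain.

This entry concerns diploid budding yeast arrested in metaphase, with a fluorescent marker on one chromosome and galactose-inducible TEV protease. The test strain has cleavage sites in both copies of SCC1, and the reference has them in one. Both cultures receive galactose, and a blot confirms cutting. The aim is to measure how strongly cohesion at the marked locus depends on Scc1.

Remedy: Replace the reference with strains of matching SCC1 genotype that lack the protease, and give them galactose too. Score the induced heterozygote as a partial-loss sample. Even where one gene copy supports normal growth, cutting subunits already built into chromosomes can weaken cohesion, so the old reference may conceal around half of the response. Subtract each protease-free strain's separation frequency from that of its induced partner. This caution comes from fly oocytes and findings elsewhere are mixed, so use the heterozygous pair to check whether your yeast is affected.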